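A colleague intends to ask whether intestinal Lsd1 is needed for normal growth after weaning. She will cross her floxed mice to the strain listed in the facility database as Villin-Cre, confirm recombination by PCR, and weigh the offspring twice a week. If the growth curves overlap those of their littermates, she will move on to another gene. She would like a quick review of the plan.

Overlapping curves could mislead her. Complete epithelial Lsd1 deletion with Villin-Cre JAX 021504 causes poor weight gain and usually diarrhea, but mice from a line that spares patches can look healthy. A PCR band cannot distinguish the two. She should identify her strain and stain small intestine and colon for Lsd1 against Cre-negative littermates. As results vary between labs, she should also compare her driver with a fully deleting one side by side, following weight and stool from 2 to 12 weeks with littermate controls. I recommend running the study with a driver that leaves no positive crypts.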